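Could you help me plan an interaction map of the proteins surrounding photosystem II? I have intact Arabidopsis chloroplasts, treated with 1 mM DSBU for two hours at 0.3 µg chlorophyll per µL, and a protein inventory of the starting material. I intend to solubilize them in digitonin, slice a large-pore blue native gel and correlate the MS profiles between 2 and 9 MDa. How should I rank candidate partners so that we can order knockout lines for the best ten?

A migration profile records only what the detergent released, since everything else leaves with the pellet. Chloroplasts already treated with DSBU largely resist digitonin, so your ranking would rest on a small, possibly unrepresentative fraction. Dodecyl maltoside also recovers little above 2 MDa. Change the extraction first: use SDS, and let the covalent links keep partners together.

Mix your suspension 1:1 with 2% SDS in 50 mM imidazole (pH 7.0), 50 mM NaCl, 2 mM aminocaproic acid and 1 mM EDTA. After 20 minutes at room temperature, spin for two minutes at 20,000 × g. Load the equivalent of 20 µg chlorophyll on the large-pore gel, with 0.1% SDS in the cathode buffer and no Coomassie in either sample or buffer. Run chloroplasts without DSBU alongside.

Then shortlist proteins that cluster with known photosystem II subunits and whose high-mass signal depends on cross-linking. Put those with interprotein cross-links first, although a missing link excludes nobody. Evidence for this procedure is limited and concerns recovery, so your map will not establish native structure.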